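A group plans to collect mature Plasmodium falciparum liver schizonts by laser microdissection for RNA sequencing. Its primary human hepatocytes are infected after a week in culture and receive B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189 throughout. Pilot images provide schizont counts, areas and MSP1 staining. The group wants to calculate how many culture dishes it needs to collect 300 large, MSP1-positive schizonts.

Choose the medium by testing additives singly before calculating the number of dishes.

Each dish contains N schizonts, of which a fraction f are large and MSP1-positive. If dissection recovers a fraction r, the number of dishes is 300/(N × f × r). Medium affects both N and f, so the quantity to compare is Y = N × f. Host differentiation cannot stand in for Y.

SB431542 at 10 µM mainly improves counts and MSP1, DAPT at 5 µM improves counts and size, and IWP2 at 0.5 µM improves size and MSP1. Multiplying these gains would assume that the ingredients act independently. Yet all act on the same cell, and the full cocktail probably gives fewer, smaller schizonts than B27 alone. A mixture's Y must therefore be measured.

Compare serum-free B27 medium, each single additive and the cocktail, matching donor and sporozoite batch, in at least three independent experiments. Accept a mixture only when Y(mixture) exceeds both Y(base) and Y(best single). Include day seven as well as day five, since later evidence is sparse. Then prepare 300/(Y × r) dishes.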